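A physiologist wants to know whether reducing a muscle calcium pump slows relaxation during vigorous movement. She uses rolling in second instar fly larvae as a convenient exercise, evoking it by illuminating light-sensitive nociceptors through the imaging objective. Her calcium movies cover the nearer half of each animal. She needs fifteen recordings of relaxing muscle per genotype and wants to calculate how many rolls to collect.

Each movie samples half of a circling wave: muscles contract into the C-bend on one side and relax out of it on the other. Larvae roll toward nociceptive input, so stimulating from the viewing side usually selects contraction.

If p is the probability of seeing relaxation, N rolls supply Np such views on average, and obtaining k requires N ≈ k/p. Assuming symmetry gives 15/0.5 = 30. Here p is nearer one sixth, giving about 90 per genotype.

That value is tentative, so estimate p in each genotype. Alternatively, activate the downstream Goro command neurons, which can provide both views, and measure p afresh.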